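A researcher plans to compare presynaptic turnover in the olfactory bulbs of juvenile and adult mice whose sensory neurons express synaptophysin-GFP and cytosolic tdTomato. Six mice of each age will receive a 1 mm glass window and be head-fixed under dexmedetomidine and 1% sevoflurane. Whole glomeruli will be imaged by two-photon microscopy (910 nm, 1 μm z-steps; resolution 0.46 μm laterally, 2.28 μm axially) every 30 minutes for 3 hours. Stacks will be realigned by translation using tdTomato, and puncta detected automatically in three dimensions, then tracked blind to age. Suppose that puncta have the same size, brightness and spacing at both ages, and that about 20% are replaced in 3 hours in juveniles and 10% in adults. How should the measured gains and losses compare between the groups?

Let's imagine that we get the wrong age comparison despite blind tracking and well-aligned stacks. Working backwards, we would need puncta to appear or disappear in the analysis while staying put in the animal.

Our first candidate is detection. With 2.28 μm axial resolution, neighbouring puncta can merge and separate, and dim ones can flicker across the threshold. Blinding cannot reveal that. However, size, brightness and spacing are the same at both ages, so we expect similar errors in both groups. As a rough illustration, five points of false turnover would turn 20% and 10% into about 25% and 15%. The ratio shrinks, but the ordering survives. Missed replacements would likewise reduce both values.

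Our second candidate is movement that translation cannot correct, such as rotation, swelling or pulsation within a stack. This could differ with age, since juvenile skulls are softer. To erase the true difference, though, adults would need about ten extra points of false turnover, and to double it, juveniles would need the same. In anaesthetized, head-fixed mice under a small glass window, distortion across one glomerulus should be modest, and errors that large would probably show as local mismatch in tdTomato. We can estimate the error floor at each age from back-to-back stacks, where real replacement is negligible.

So we should measure more gains and more losses in juveniles, with gains roughly balancing losses within each group. We expect values in the neighbourhood of 20% and 10% over three hours, a difference approaching twofold, with shared tracking errors tending to compress the ratio. Nothing here gives us good reason to expect the age difference to vanish or reverse.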